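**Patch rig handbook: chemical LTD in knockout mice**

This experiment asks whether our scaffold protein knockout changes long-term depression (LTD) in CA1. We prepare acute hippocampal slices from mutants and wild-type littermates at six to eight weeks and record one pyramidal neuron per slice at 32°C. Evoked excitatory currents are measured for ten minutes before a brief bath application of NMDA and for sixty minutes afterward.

Always terminate the NMDA exposure with an immediate five-minute chase of 100 µM APV. With washout alone, some neurons never repolarize, probably because agonist left in the slice sustains receptor current. Excluding them could distort the genotype comparison.

1. Perfuse carbogenated ACSF containing 1.3 mM MgCl₂ and 1 mM sodium ascorbate at 3 mL/min. Both ingredients reportedly support cell health, although their individual benefits are unmeasured.
2. Prime a dedicated APV line and match its delay to the NMDA line. Late antagonist prolongs the stimulus, while early antagonist interferes with induction.
3. Give 20 µM NMDA for three minutes to induce LTD. Vigorous firing is normal.
4. Go straight to the chase, then resume ACSF. Blocking the receptors at this point stops the stimulus and still allows LTD.
5. Confirm that resting potential settles near baseline, and log failures by genotype, since no failure rate is established. If they recur, check when APV reaches the chamber.
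6. Record APV-only controls of equal duration for both genotypes, because responses can drift over an hour.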